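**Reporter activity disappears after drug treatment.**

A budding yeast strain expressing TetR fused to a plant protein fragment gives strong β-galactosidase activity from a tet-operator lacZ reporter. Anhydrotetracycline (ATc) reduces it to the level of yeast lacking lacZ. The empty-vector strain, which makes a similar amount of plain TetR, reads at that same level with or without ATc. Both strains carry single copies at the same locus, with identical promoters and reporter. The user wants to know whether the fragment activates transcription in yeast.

The natural first move is to subtract the treated reading from the untreated one and assign the difference to the fragment. Go ahead with it. This subtraction overstates activity where TetR can turn on the reporter unaided, as can happen in *Plasmodium berghei*, since ATc takes the whole protein off the operators. Here the matched empty-vector strain shows that plain TetR produces nothing above background. Normalise the readings to cell density, take the difference in independent cultures, and report the fragment as an activator in yeast. No further baseline correction is needed.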